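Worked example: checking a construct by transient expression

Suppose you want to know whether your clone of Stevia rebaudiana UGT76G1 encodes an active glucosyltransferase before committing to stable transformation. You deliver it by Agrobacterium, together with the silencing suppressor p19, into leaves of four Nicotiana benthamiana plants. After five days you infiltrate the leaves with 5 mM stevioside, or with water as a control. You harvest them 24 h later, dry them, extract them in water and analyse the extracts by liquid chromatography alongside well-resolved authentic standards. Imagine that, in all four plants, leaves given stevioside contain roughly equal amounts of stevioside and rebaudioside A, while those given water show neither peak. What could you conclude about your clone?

You could conclude with good confidence that the clone encodes an active enzyme. UGT76G1 adds a glucose in a β-1,3 linkage to the C13 sugar chain of stevioside, giving rebaudioside A, and that is the product found in all four plants. The water controls show that neither peak comes from the leaf alone.

You might wonder whether the leaf's own glucosyltransferases could be responsible, since no leaves received stevioside without the clone. N. benthamiana does glycosylate many foreign compounds, but it has no steviol glycoside pathway. An incidental activity would have to form this particular linkage on about half of the recovered material, from a 5 mM dose, within a day. That is a plausible source of a trace peak, but an unlikely source of so much product. Similarly, rebaudioside A carried in with purified stevioside might account for a few percent, far short of a 1:1 ratio.

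A p19-only leaf fed stevioside would formally establish the background for publication, but this conversion is enough to justify going ahead with stable transformation.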